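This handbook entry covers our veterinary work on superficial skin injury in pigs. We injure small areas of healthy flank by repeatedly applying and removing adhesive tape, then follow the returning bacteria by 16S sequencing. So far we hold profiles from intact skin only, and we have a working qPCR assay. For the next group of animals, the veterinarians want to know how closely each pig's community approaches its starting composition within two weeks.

A hasty analysis could report poor recovery in skin that is recovering well. Returning bacteria may resemble those of the deeper stratum corneum, which a surface baseline misses. Swabbing the fresh wound is a poor remedy, because stripping can remove nearly all bacteria, leaving contaminants as the reference. **Choose reference depth separately from injury depth.**

1. Measure 16S load after 0, 5, 10 and 15 strips, extending the series if needed. The deepest level reliably above blanks becomes your deep reference. On human upper buttock, about 10 strips leaves a usable community, while about 15 leaves DNA undetectable. That evidence is limited and other labs' results are mixed, so let your pig pilot adjust every count below.
2. On day 0, mark three patches of about 2 cm² on one flank. Give them 0, 5 and 10 strips respectively. Separate patches guard against one swab depleting or mixing the layers beneath.
3. Immediately swab each once, using about 50 firm strokes of a moistened swab, because even valid baselines yield little DNA.
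4. On the opposite flank, strip four unswabbed patches 15 times each. This provides one wound per visit. Stripping until the skin glistens adds injury without an established benefit.
5. Sample a new wound patch on days 1, 3, 7 and 14, so that earlier swabbing cannot disturb regrowth. Include intact patches to estimate natural drift.
6. Process air-exposed swabs alongside the samples, and confirm that every baseline exceeds them, since contaminants also produce reads. Check that any pre-amplification preserves composition.
7. Calculate weighted UniFrac distances from each follow-up to the same pig's surface and deep baselines, because individual differences can swamp depth differences.
8. Report both trajectories. Surface composition may take longer than 14 days to return, and the deep community has not been proved to be the true resident one.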